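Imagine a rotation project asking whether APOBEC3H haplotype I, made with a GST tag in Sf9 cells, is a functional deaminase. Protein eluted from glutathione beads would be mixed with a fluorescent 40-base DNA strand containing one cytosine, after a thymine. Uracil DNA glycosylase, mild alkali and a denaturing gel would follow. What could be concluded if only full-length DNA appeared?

A short fragment requires a break, the break requires uracil, and uracil requires deamination in the tube. The gel therefore reports only on the sample added. For this Sf9 fusion, bead-bound protein is active while eluted protein shows nothing detectable. It follows that a blank eluate cannot establish a dead enzyme, and that you should add washed beads instead.

Make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Use it promptly, as activity ebbs at 4°C. Incubate with 100 nM DNA for two hours, then process as planned, alongside inactive E56A mutant beads and uracil-containing DNA.

"How much can I trust the beads," the student asks, "and what if they're blank too?"

They reveal this fusion's activity, but what share of native activity they preserve is uncertain. If the uracil control stays uncut, repair the detection step. If it is cut, remake the buffer, confirm bound protein on a stained gel, and repeat with newly prepared beads.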